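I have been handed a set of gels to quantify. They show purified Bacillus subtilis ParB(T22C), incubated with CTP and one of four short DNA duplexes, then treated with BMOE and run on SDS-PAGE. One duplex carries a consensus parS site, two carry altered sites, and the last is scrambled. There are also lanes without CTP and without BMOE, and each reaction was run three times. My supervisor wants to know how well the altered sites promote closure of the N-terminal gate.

The usual approach is to take the dimer fraction in each lane, and its flaw is that it reports only the gate's current conformation. That matters when someone uses it to measure chromosome association in cells. There, hydrolysis-proficient ParB barely cross-links at T22C even with every parS site present, apparently because much of the localized protein is open. E78Q cross-links strongly but closes largely without parS. For that question I would need ChIP-qPCR.

These reactions, though, contain purified protein, which gives a clear dimer with CTP and parS. Closure is also exactly what I have been asked about, so the usual reading is right.

I will subtract local background and calculate dimer / (dimer + monomer) for every lane. The lanes without BMOE will show any dimer that formed independently of the reagent, and those without CTP will give the nucleotide-free baseline. Then I will place each altered site between the scrambled and consensus duplexes, show all three replicates, and report the result as gate closure at this incubation time.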